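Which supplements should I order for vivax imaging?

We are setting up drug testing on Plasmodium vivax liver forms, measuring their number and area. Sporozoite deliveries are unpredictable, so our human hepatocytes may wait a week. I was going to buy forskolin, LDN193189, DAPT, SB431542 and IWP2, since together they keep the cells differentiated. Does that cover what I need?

Test them separately before committing. With falciparum, that combination gives disappointing schizont numbers and sizes, even though IWP2, SB431542 and DAPT each help alone. Neither differentiated cells nor good ingredients guarantee a good mixture.

Whether vivax behaves similarly is uncertain. Split one donor's cells among serum-free Williams' E/B27, that base with each compound, and the full combination. Infect from one sporozoite batch, score number and area separately, and keep hypnozoites apart from schizonts. Choose the combination only if it repeatedly beats both the base and the best single additive.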